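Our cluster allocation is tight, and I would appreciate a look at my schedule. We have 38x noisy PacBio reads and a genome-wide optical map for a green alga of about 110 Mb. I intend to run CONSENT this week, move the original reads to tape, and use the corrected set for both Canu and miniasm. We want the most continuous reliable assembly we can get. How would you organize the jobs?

Keep the originals on disk, because Canu should start from them and do its own correcting. Reusing CONSENT output there could shrink NGA50 some ten to thirty times and discard around a third of your assembly, however well miniasm does with it.

Budget for three jobs: full Canu, CONSENT followed by miniasm, and miniasm on raw reads followed by polishing. The last is needed because correcting beforehand can shorten miniasm's contigs as well. Use the whole algal dataset, since a cheap miniature or simulated pilot can pick the wrong winner, and experience across species is sparse. Judge contiguity and base accuracy, and check that both total length and length in contigs beyond 50 kb come near 110 Mb.

If the corrected miniasm draft holds up, digest it computationally and align it to your map, retaining weak placements. Number the map fragments along each chromosome, and label reads with the fragments their best contig alignment spans, leaving reads on unplaced contigs unlabeled. Close the numbering gaps, then run Kermit with label propagation off. Expect a modest gain at best, and verify it against the unguided draft, as support comes from idealized maps.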